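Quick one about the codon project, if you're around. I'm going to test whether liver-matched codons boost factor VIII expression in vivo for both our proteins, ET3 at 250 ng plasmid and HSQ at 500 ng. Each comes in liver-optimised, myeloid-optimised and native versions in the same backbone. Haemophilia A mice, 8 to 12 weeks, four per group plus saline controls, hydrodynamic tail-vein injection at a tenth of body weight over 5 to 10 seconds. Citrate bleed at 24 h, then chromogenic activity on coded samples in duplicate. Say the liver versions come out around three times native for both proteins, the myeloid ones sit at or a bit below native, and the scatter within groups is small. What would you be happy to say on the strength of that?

Let's follow the plasmid into a hepatocyte. The injection stretches the liver and briefly opens cell membranes, which reseal within minutes. Expression starts within hours, and by the next day the recovering cells are secreting factor VIII. They have been stressed, but equally so across constructs, and they are still hepatocytes using their own translation machinery.

Could our single bleed be catching different points on a rise and fall? Within each set, the secreted protein has the same sequence, so it should bind von Willebrand factor and clear at the same rate. The backbone and delivery also match, and 24 hours is too early for new inhibitory antibodies. To get threefold from timing alone, we would need synonymous changes to shift the expression curve by many hours, in the same direction for both proteins. Greater production is much more likely, although later silencing could still differ.

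We should also ask whether the cell is responding to codon matching itself, since recoding changes GC content, CpGs and RNA structure too. The myeloid versions help here by showing that optimisation in general isn't sufficient, though they don't isolate the mechanism.

So we can happily say that liver optimisation raises plasma factor VIII activity about threefold at 24 hours after hydrodynamic delivery, for both ET3 and HSQ, while myeloid optimisation gives no benefit. That supports the liver-matched design in vivo. The different doses don't affect those comparisons, because each protein has its own native control. We would need later bleeds only to claim durability.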